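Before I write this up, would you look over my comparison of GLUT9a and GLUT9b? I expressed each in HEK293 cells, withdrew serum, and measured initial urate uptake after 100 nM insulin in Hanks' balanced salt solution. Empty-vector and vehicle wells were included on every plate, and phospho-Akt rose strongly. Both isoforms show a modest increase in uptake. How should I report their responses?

A hasty verdict that your buffer concealed a larger effect would misapply a finding from frog eggs. When an assay relies on the Xenopus oocyte's endogenous insulin receptor, even 2 mM K⁺ can mask stimulation, so K⁺-free medium is appropriate. You used human cells, and they signal well in Hanks' solution. Keep it. Subtract the matching empty-vector uptake, calculate each isoform's insulin-to-vehicle ratio and absolute increase, and give confidence intervals across independent transfections. Report the modest responses as measured.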